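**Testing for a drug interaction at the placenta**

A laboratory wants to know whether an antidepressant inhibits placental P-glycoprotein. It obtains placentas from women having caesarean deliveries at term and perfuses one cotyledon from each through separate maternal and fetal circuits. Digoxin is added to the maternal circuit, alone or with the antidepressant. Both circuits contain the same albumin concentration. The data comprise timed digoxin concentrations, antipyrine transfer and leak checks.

The standard comparison is appropriate here. Digoxin misleads in the mouse placenta, where gap junctions between two syncytial layers seem to carry it around P-glycoprotein, making the wider, more lipophilic paclitaxel preferable. These placentas are human and have a single syncytial layer, so that detour is absent.

Exclude leaking preparations, normalise digoxin transfer to antipyrine transfer, and compare the two conditions. Greater transfer toward the fetal circuit is consistent with inhibition. Include a known inhibitor to establish the available response, because P-glycoprotein is relatively scarce at term.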